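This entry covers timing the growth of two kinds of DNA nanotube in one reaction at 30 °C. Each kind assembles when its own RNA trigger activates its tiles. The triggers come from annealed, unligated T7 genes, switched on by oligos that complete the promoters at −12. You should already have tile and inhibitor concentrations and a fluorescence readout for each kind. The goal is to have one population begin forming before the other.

Set the order by choosing which promoter strand carries the nick. A template nick at −12 gives nearly intact performance, while a non-template nick roughly doubles the response time.

1. Give the early gene a continuous non-template strand spanning an upstream docking arm, the promoter and the transcribed region. This choice matters most. Keeping the template whole because the enzyme reads it would produce the slow version.
2. Make its template strand cover the transcribed region and the promoter through −12, ending there at its 3′ end. The activator supplies the remaining template bases and pairs with the arm, which holds it in place.
3. Give the late gene a continuous template strand and split its non-template strand instead. This delays that gene alone, whereas lowering polymerase slows both.
4. Add each activator at least equimolar to its gene, so that every promoter can be completed.
5. Test both placements for each transcript with one enzyme batch. Include an intact promoter as a speed reference and an activator-free reaction to reveal leak. Slowness with a non-template nick is expected and does not by itself mean annealing failed.
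6. Titrate DNA up to about 100 nM and polymerase over 1–4 U/µL, recording onset delay and half-response time. Overnight endpoints can saturate and erase the difference.
7. If the RNA must first neutralize excess inhibitor, estimate half-response time as lag + (free inhibitor + half the target concentration) / RNA production rate. Here the target is the inactive tile. This assumes steady transcription and fast one-to-one binding, and shows why unequal inhibitor loads can upset the order.
8. Confirm the schedule in the combined reaction, because the twofold guide comes from limited, indirect evidence and a template nick may carry some cost. Remeasure if you change the nick position, temperature, promoter variant or polymerase.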